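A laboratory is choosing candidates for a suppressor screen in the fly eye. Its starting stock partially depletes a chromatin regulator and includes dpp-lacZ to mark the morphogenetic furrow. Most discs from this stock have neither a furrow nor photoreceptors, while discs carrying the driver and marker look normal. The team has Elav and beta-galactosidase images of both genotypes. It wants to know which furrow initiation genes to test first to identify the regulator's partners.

A shortlist drawn up now could target the wrong process, and the screen could recover suppressors of an effect of the reporter chromosome.

To see why, write the mean differentiation score as Y = B + aK + bR + cKR. Here B is the driver-only baseline, and K and R equal one when knockdown and reporter are present, or zero otherwise. The term c arises because weakened tissue may fail under a disturbance that healthy tissue tolerates.

Normal reporter controls show only that b is near zero. The existing comparison measures a + c, whereas the screen is meant to explain a. Separating them requires reporter-free animals. This matters because dpp-lacZ can turn poor furrow progression into apparent initiation failure, although how often it does so is unknown.

1. Raise driver-only, driver-plus-reporter, driver-plus-RNAi and driver-plus-both siblings at one temperature. Check what the insertion duplicates or disrupts.

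2. Using morphology and Elav, record furrow frequency, eye field area and the Elav-positive fraction of that area.

3. Estimate c = (both − reporter) − (RNAi − driver), with a confidence interval. If it differs from zero, treat the reporter chromosome as a modifier and remove it from the screening stock.

4. Diagnose reporter-free discs. Posterior medial photoreceptors establish that initiation occurred, while lagging edges suggest impaired lateral reinitiation. Weakening the knockdown at 18°C may expose this pattern.

5. Stain those discs for phospho-Mad. Reduced staining favors Dpp pathway candidates. If staining is unchanged, examine Wingless, validating any new reporter likewise.

6. Check whether size and mitotic counts track severity and whether P35 rescues, to decide whether growth or death genes belong on the shortlist.

7. Verify the phenotype with a second RNAi and a rescue transgene.

Choose candidates from the reporter-free diagnosis. Keep the original stock only if c is convincingly near zero and the phenotype has room to worsen.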